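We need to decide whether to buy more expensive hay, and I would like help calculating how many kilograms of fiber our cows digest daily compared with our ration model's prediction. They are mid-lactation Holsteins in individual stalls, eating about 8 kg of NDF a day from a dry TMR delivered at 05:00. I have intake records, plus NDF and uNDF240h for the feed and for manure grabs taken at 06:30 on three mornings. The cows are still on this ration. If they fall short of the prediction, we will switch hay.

Collect new samples before deciding, because your present ones could make adequate hay look poor. They were all taken 1.5 hours after feeding. Under your routine, fecal uNDF240h is usually at its lowest during hours 0–4 and close to its highest around hour 12. Fecal NDF moves proportionally less, so the early samples tend to understate digestibility. An error of one to three points on 8 kg of NDF amounts to roughly 80–240 g of digested fiber a day. That is only an approximate allowance, so please do not add it to your results.

1. Keep the ration and delivery time unchanged. For three days, collect from each cow at 17:00 and again at 05:00 as fresh feed arrives. These 12- and 24-hour samples roughly balance the peak and trough. If labor allows just one collection, make it at 13:00.
2. Sample the feed and record individual dry matter intakes on those days.
3. Obtain NDF and uNDF240h on a dry matter basis, and compute digestibility (%) = 100 × [1 − (feed uNDF240h / manure uNDF240h) × (manure NDF / feed NDF)]. Average each pair, then the three days.
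4. Check the schedule in several cows, since it has only a small evidence base and has not been tested against total collection. Sample them every 2–3 hours through day and night, and combine equal dry weights per cow. If the paired results are consistently above or below these composites, revise your times.
5. Multiply each cow's NDF intake by her digestibility and divide by 100 to get kilograms digested daily.
6. Compare the herd average with the model's total-tract prediction, taking the variation among cows into account.

If you must report now, describe the 06:30 figures as probably below the daily mean. A shortfall of a couple of hundred grams from those samples would not by itself justify new hay.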